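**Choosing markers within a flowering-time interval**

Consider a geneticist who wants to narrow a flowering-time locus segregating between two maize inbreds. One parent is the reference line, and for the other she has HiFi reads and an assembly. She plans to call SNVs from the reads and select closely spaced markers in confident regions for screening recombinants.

The customary approach accepts calls with high mapping quality inside a mask. Neither safeguard establishes where a read came from. Maize reads lacking a one-to-one reference counterpart can align within trusted regions, some at mapping quality 60, and false SNVs can outnumber real ones. Markers designed from them waste a recombinant screen.

The starting aligner should be minimap2. Repeat-aware Winnowmap2 is comparable in humans but yields lower small-variant F1 in plants, as judged by minimap2-built truth.

To diagnose mismapping, derive truth and one-to-one regions from the second parent's assembly with dipcall. Simulate reads from that assembly at about 10-fold and 30-fold coverage, using PBSim3 with 12 kb mean templates and ten passes, then ccs. Form a subset whose reads each take most of their bases from one-to-one regions. Align the full set and the subset to the entire reference, and score the chromosome carrying the locus.

Recovery of precision in the subset implicates mismapping. Try a stricter mask first, benchmarking again to see whether it works, and choose markers away from SNV clusters bordering large presence/absence variants.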